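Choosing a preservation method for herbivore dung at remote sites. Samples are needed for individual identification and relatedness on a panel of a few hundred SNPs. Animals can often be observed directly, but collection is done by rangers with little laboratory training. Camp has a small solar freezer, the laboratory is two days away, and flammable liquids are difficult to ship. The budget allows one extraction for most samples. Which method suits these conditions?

For firm pellets, I'd shake each in nonflammable lysis buffer and freeze only the liquid. This collects surface gut cells with little debris and tends to fail less often than swabbing, making the most of a single extraction.

Give rangers wide screw-cap tubes prefilled with your kit's lysis buffer (800 µL of CD1 for PowerFecal Pro), plus a picture card:

- Watch the animal defecate and sample promptly, ideally within an hour.
- Wearing new gloves, add one pellet and shake for a set time without breaking it. Shaking is essential.
- Discard the pellet and record the animal, date, location and dung age.
- Wash a second as a backup, extracted only if the first fails.

Freeze promptly at −20°C, ship frozen and extract within a month.

If dung is soft or thawing in transit is likely, roll a moistened synthetic swab over the surface and snap it into 1 mL of Longmire's or DNA/RNA Shield. These keep for weeks in the shade. Longmire's can turn cloudy in the cold but clears with warming.

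For dung that has already dried, use whole pellets on plenty of silica. Locally bought ethanol also works, but cells settle in it, so keep the sediment when pouring it off and drying pellets on silica. Avoid freezing pellets to scrape later, which can lose most loci.

Washing may not suit every species or survive thawing. Before the main season, put about 20 paired washes and swabs through the real journey, compare missing loci and genotype them in duplicate, since relatedness is sensitive to allelic dropout.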